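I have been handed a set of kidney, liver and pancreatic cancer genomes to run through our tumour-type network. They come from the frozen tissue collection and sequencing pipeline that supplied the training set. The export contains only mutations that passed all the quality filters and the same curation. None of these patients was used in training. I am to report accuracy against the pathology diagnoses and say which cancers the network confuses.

My first thought is whether the inputs resemble what the network learned from. These classifiers can collapse when they are trained on curated mutations and then given unfiltered calls. One context-specific artefact can account for most of that loss, so in that situation I would try dropping the failed calls of a single substitution class before calling the noise diffuse.

But my export holds passing calls only, curated just like the training set. There are no failed calls here to drag the score down. If I built an as-delivered version, a fully filtered version and a version without one class of failed call, I would have three identical files. Nor should I delete passing thymine-to-guanine calls on suspicion, since that would throw away real mutations that the model expects to see.

So this is an ordinary evaluation. I will encode the mutations as in training, keep the weights fixed and predict each tumour once. Then I will report overall accuracy, recall for each cancer and the confusion matrix.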